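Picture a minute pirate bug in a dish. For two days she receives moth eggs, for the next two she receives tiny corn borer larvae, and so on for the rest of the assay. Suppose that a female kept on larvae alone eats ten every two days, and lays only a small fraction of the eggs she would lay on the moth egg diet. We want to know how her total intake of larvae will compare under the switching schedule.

Most of you would halve it, since larvae are there half the time, and perhaps shave off a little for her last meal. You could be two or three times too high.

Think about who ate those ten larvae. She was an undernourished animal with no relief. Our female has just had two days of excellent food, and she appears able to live on reserves until it returns. She largely ignores the larvae, even with nothing else in the dish.

So write consumption per larval period as r times B. B is our baseline of ten, and r starts at about 0.3, which gives three larvae. For overall relative intake, multiply r by the fraction of time that larvae are available. Half of 0.3 is 15 percent. Exposure to anything those larvae carry probably falls similarly, provided she eats them equally completely.

The evidence for that value is narrow. Expect it to rise with longer gaps or better prey, and check it by counting survivors under both diets over several cycles.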